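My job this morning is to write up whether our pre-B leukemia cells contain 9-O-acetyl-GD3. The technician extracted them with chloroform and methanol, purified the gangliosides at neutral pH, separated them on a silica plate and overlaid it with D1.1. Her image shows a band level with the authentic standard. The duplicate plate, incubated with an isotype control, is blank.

Could anything besides lipid be binding here? That worry applies to cells and lysates. In pre-B leukemia lysates, D1.1 detects many proteins, among them a band near 75 kDa and probable sialylated nucleolin near 100 kDa. Protein-bound O-acetyl sialic acid can even persist through Western blotting, and cell staining cannot establish which carrier is responsible. However, this plate holds purified gangliosides, so the proteins were left behind. I can read it normally against the standard and control. I will report that 9-O-acetyl-GD3 was detected by thin-layer immuno-overlay.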